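## Wheel rhythms can fade late in darkness

Most mice lacking Bmal1 in vasopressin (AVP) neurons gradually lose a detectable wheel-running rhythm after about 10 to 20 days in constant darkness. Until then, they show split, long-period activity. A short recording can therefore miss the loss, and comparing lines across different protocols can suggest false genotype differences.

Under home-cage motion sensors, most appear to keep a weak rhythm. The assay itself is a possible explanation, but that isn't established. The rhythm may instead fade on every readout, with the apparent gap reflecting different cohorts and scoring windows.

## Match assays and score the final week

1. Compare genotypes using the same assay, prior lighting, time in darkness and scoring window. This avoids mismatches whichever explanation is right.
2. Record for about four weeks in constant darkness.
3. Run a periodogram on each animal's last 7 days, and locate any loss on its actogram. This schedule is workable, but not shown to be better than others, and so short a window may miss weak rhythms.
4. Report the fraction still rhythmic, naming the assay and window. Confirm that controls score as rhythmic and that mutants run enough to score.

## Check your own line

Results differ between labs, so check your colony. Randomize mutants and control littermates to cages with or without wheels, all with motion sensors. Record five weeks in darkness, scoring the first and last 7 and 14 days.

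- If, in identical windows, most mutants' wheel rhythms disappear while most wheel-free mutants stay rhythmic, the assay matters. Report both.
- If both mutant groups fade, or both fail only in short windows, match timing and windows without blaming wheels.
- If rhythms persist throughout, use either assay.

## When standard recording is enough

The late loss is known in one Avp-Cre BAC line on C57BL/6, housed singly with 12-cm wheels, and a minority of these knockouts stay rhythmic. Mice lacking Bmal1 in neuromedin S neurons appear to fade similarly on wheels. It isn't established whether other weak-clock mutants do, or whether the brain's central clock itself stops.

Standard wheel recording remains suitable for measuring period in mice with intact clocks. Against same-assay controls, either assay reveals the early impairment in AVP Bmal1 knockouts. Either also detects the period lengthening, just under an hour, in robustly rhythmic mice lacking casein kinase 1 delta in AVP neurons.

If you need only those measurements, keep your usual assay. To learn whether a weak rhythm persists, record at least four weeks under matched conditions, and check motion in wheel-free cages before calling the line behaviorally arrhythmic.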